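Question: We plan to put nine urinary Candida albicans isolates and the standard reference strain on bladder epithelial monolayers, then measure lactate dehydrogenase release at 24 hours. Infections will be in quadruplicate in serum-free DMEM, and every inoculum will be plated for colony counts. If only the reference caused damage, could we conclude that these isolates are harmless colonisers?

Best answer: Most people would ask whether the isolates went in alive and in equal numbers, but your colony counts cover that. My concern is that strains from different sources get just one set of growth conditions. Those least suited to it will underperform, whatever they can do elsewhere. Stem cell researchers see this when medium optimised for adult mouse pituitary suppresses newborn cells, concealing their much greater ability to form organoids.

Your reference is comfortable in DMEM, as the adult cells are in their medium, but your isolates may not be. You could conclude only that they caused no detectable damage under those conditions.

The reference is unusually filamentous. Most vaginal isolates make few hyphae in serum-free DMEM and can falsely appear harmless, whereas serum-free, phenol red-free RPMI-1640 reveals differences among them. That evidence is limited to one cell line, so check whether it extends to yours. Try several isolates in both media at one yeast per 100 epithelial cells for 24 hours. Look for hyphae and subtract each medium's own uninfected background. If damage emerges in RPMI while uninfected cells stay healthy, use it for all nine.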